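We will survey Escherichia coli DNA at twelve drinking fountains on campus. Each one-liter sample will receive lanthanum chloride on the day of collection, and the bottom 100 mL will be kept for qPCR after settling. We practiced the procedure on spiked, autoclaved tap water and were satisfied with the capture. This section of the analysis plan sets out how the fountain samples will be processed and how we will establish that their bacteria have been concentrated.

Lanthanum can capture bacteria well in autoclaved tap water yet give no enrichment in fresh tap water, probably because alkalinity is insufficient. We will therefore dissolve sodium bicarbonate to 20 mM (1.68 g/L) before adding LaCl₃ to 0.2 mM. We will not adjust pH, since changes between 7 and 9 do not restore capture. Because the benefit varies by species and evidence is limited, we will first spike E. coli into non-autoclaved fountain water and quantify both phases. Finding about 10% of the target in the retained tenth will mean failure, and our goal is above 60%.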